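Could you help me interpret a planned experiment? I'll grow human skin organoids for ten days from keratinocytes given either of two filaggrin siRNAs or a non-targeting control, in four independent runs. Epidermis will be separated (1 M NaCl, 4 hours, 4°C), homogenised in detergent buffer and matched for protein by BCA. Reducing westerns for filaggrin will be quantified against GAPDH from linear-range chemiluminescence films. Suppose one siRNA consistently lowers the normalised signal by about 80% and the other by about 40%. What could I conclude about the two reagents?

Let's imagine we ranked these reagents wrongly despite four tidy runs, and work backwards. Our last step was dividing by GAPDH, so could the siRNAs have raised the denominator? With filaggrin unchanged, we would need a fivefold rise to mimic an 80% fall, and about 1.7-fold to mimic 40%. GAPDH is already abundant, and we matched total protein by BCA, so either rise would show as consistently heavier bands on linear-range films. A small drift could adjust our percentages, but is unlikely to create this pattern.

One step earlier, we reach extraction, where GAPDH cannot tell us what stayed in the pellet. Profilaggrin sits in poorly soluble granules, and detergent may recover only part of it and its processed products. But a shared fractional loss cancels against the control, as would any loss during the cold salt split. We would need the siRNAs to change recovery substantially, by fivefold in one case. With two different sequences against filaggrin both lowering it, reduced synthesis is much the simpler explanation, provided we quantify the same bands throughout.

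So we can conclude that both reagents reduce extractable filaggrin protein in day-ten organoid epidermis, and that the first is more effective under these conditions, leaving about 20% of control against 60% for the second. That ranking combines delivery, silencing and persistence at the dose used. We would choose the first for strong depletion and keep the second as an independent, partial knockdown, expecting that any phenotype may be milder.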